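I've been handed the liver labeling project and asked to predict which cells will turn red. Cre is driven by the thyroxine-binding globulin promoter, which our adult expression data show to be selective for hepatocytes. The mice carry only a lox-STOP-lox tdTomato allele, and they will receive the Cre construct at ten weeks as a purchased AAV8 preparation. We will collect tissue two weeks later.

Could embryonic expression spoil my prediction? It can with inherited Cre. BCMA is confined to antibody-secreting cells in adults but pulses in 4- to 8-cell embryos, and its constitutive Cre labels everything despite a clean direct reporter. For an inherited driver, I would inspect each stage through early post-implantation development. These mice, however, first receive Cre at ten weeks, so as embryos they had none to express. Adult promoter activity and vector delivery are the right guides. I'll predict red hepatocytes and proceed with our routine marker staining.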